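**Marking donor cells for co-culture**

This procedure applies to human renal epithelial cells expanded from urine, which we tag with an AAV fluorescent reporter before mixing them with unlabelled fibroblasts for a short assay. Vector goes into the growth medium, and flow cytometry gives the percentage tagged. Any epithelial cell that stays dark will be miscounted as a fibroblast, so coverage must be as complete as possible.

1. Choose AAV6 first, because it can tag nearly all cultured renal epithelial cells, while the familiar AAV2 and AAV9 miss most.
2. Include AAV2 with the same cassette, because evidence is sparse and urine-derived cells may differ.
3. Count a spare well and add 100,000 vector genomes per cell, so that doses match.
4. Read live single cells at 72 hours against untreated cells, which define background.
5. Settle the serotype before extending incubation, since waiting is unlikely to rescue poor delivery.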